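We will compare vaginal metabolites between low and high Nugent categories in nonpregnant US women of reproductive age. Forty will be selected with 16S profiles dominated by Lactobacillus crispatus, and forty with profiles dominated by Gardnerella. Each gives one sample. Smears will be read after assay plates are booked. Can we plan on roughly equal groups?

Review: Repeated sampling could inflate the effective group sizes, but each woman contributes only once.

The booking relies on forecasting a smear from sequence, which can go wrong when the dominant organisms fall outside the scoring scheme. Enterococcus and Staphylococcus communities, for instance, most often score 0–3 although the points suggest 4–6, and the reason is unknown.

Your selection admits neither. Both chosen communities consist mainly of organisms that the score was designed to count, and for these the ordinary translation generally works. Expect the L. crispatus group to score 0–3 and the Gardnerella group mostly 7–10. Book for about forty per category, and spread both groups evenly across the plates.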